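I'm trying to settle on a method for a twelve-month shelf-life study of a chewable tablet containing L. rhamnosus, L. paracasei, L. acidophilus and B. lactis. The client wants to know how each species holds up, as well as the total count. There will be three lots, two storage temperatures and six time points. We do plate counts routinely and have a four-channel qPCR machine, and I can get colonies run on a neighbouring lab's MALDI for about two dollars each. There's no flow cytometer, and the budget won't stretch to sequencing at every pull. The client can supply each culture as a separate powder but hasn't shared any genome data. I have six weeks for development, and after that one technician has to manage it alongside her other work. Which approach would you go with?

I'd use selective plate counts, with MALDI to verify what each medium is counting. That gives CFU, as label claims usually require, needs no genome data and suits one technician.

For the total, use MRS with 0.05% cysteine. Count B. lactis on TOS agar with mupirocin (50 mg/L), and L. acidophilus on MRS with clindamycin (0.1 mg/L) and ciprofloxacin (10 mg/L). MRS with vancomycin (1 mg/L) recovers L. rhamnosus and L. paracasei together. Incubate everything anaerobically at 37 °C for 72 hours, then split that pair by identifying about 30 randomly picked colonies. For at most 36 samples, that costs about $2,200, plus a few confirmations from the other media.

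Spend the first two weeks running each powder on every medium, checking recovery, cross-growth and that MALDI separates the pair. Use the next two for blends and tablets, including heat-stressed ones, because injured cells may recover poorly on selective agar and exaggerate the decline. Keep the last two for repeatability and a practice pull. Standardise rehydration early, for example 20 to 30 minutes in buffered peptone with cysteine, since it strongly affects counts.

With direct spotting on the stock Biotyper 3.1.66 library, an L. zeae match at 1.7 to 2.0 is most likely your closely related L. rhamnosus, so discarding those calls would undercount it. Other libraries may differ, so run about 20 colonies from each of the two powders. If L. zeae appears, confirm with an L. rhamnosus PCR that excludes L. zeae and L. casei before counting such calls as L. rhamnosus.

The main weakness is an uneven pair, so ask for the blend ratio now. Thirty picks work for similar proportions, but poorly once one falls below about a fifth. In that case, try vancomycin plates at 43 °C for L. rhamnosus, or a rhamnose indicator agar, since L. rhamnosus ferments rhamnose and L. paracasei generally doesn't. If either validates well, it also cuts your MALDI bill.

I'd reserve PMA-qPCR for a species that plates can't resolve. Validating four assays in six weeks is tight, and it measures intact cells, which can outlast culturability during storage.

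Stagger the lots so each pull is manageable, store spare tablets and measure water activity each time, as it often explains differences between lots. Agree with the client beforehand that changes under about 0.3 to 0.5 log may be method noise.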